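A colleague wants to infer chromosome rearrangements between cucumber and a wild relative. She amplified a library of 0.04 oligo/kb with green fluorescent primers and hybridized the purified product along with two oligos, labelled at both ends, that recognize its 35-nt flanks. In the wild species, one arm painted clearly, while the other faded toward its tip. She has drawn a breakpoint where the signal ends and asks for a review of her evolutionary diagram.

The breakpoint is premature, because an oligo-poor segment could simply have dropped below detection. Both strands of her PCR product bind the chromosome, and their flanks are reverse complements of each other. That makes four binding sites, of which her two secondary oligos serve half. She is limited to three dyes per strand when five are possible.

She should repeat the painting with both flank sequences and both reverse complements. Each should be a 33-mer lacking the 2 nt nearest the genomic segment, with her green dye on both ends. About 1 µL of a 10 µM premix and 1 µL of probe go into a final 18–20 µL of hybridization mix. Everything is denatured together and left on the denatured slide overnight at 37°C. Although the secondaries can bind one another, the full set gives more signal, particularly where oligos are scarce.

Performance outside cucumber is uncertain, so she should photograph both versions with matching settings. She should also exclude a repeat block lacking oligos before redrawing the boundary.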